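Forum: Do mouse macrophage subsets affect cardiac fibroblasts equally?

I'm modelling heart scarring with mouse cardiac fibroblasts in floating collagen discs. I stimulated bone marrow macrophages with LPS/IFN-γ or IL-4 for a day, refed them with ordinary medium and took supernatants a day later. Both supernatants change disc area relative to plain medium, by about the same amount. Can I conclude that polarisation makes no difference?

**Best answer:** Not yet. Inflammatory macrophages can release much of their TNF-α and other distinguishing cytokines on the first day, so refeeding may have thrown away the difference you wanted to test. The evidence is thin and comes from THP-1 cells, so check your mouse cultures.

Collect 0–24 and 24–48 hour supernatants from at least three preparations. Measure TNF-α, IL-1β, IL-18, IL-6, IL-12, MCP-1, TGF-β and your stimulating cytokines. If the subset profiles persist, your existing design may be adequate.

If they fade, simply switching to early supernatant leaves a problem, because LPS/IFN-γ can act directly on the discs. Instead, mix recombinant mouse factors at the average early concentrations, excluding the stimuli.

For each subset, run that mixture with and without stimuli, alongside early supernatant, stimuli alone and plain medium. Age the stimuli for 24 hours in cell-free medium first, and keep serum equal. The mixture with stimuli should shrink discs about as much as early supernatant does. Once it does, comparing the mixtures alone estimates what those secreted factors contribute.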